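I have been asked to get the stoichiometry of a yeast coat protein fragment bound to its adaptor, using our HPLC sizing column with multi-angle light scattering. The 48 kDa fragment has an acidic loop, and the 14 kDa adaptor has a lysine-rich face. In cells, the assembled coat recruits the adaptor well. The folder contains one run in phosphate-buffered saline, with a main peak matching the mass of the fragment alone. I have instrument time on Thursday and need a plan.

A trace like this arises because the detector weighs only what survives the column. Salt screens the attraction between charged surfaces, while the column dilutes the partners and separates any that let go. An assembled coat might compensate with many simultaneous contacts, but my fragment cannot.

My instinct is to try 50 mM NaCl to keep protein off the packing. That could still be tenfold too much, since such a complex can hold at 5 mM and mostly fall apart at 10 mM. Binding comes first, even if I lose the spare adaptor.

I will dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and use that for mixing and running. Nothing goes in from a saline stock, because just 3% by volume would nearly double the NaCl. Phosphate is out too. From I = ½Σcz², with c each ion's concentration and z its charge, 20 mM phosphate contributes over 40 mM ionic strength, against about 7 mM for this HEPES.

Next I will add a twofold molar excess of adaptor, leave the mixture on ice for five minutes, and look for precipitate. If either protein aggregates without salt, this route is closed. Otherwise I will inject the mixture and each protein alone, checking for co-elution by SDS-PAGE. A missing adaptor peak could simply mean adsorption, so I will recover stuck protein with high salt and re-equilibrate thoroughly.

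These salt figures rest on little evidence, so I will find my own limit at 5, 10, 20, 50 and 150 mM NaCl.

Low salt also invites nonspecific binding. I will confirm the complex and read its stoichiometry by native mass spectrometry, starting near 5 mM ammonium acetate. Thermophoresis in running buffer with 0.05% Tween 20 can test whether neutralizing the loop weakens binding. Whether cells use this contact remains a separate question.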